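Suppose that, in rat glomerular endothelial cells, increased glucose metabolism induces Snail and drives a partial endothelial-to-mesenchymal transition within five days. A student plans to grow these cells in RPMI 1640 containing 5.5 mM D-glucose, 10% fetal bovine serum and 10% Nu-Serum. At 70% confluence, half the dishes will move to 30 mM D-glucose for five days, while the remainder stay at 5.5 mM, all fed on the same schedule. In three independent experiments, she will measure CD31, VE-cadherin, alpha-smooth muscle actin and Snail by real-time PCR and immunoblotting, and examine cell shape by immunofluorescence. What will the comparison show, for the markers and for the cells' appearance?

At 30 mM glucose, Snail and alpha-smooth muscle actin should rise, while CD31 and VE-cadherin fall but remain detectable, in both RNA and protein. Some cells will become elongated, with weaker junctional staining and more actin fibres, whereas controls remain mostly cobblestone-shaped.

Extra glucose increases metabolism and induces Snail, which represses endothelial junction genes and promotes mesenchymal features. Because the transition is partial, some cells will express both sets of markers.

The added glucose also raises osmolarity by roughly 8%. A mannitol control would help demonstrate the mechanism, but this modest shift should not prevent the stated metabolic response, so the expected differences stand.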